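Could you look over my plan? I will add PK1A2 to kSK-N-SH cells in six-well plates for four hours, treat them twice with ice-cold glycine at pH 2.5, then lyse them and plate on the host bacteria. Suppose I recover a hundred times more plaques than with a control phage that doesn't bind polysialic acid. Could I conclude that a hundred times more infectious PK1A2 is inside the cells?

No, because binding alone could produce that difference. Cold acid leaves PK1A2 attached to these cells, and that surface phage can end up in your count. Your control doesn't bind the receptor, so it can't correct for this. Acid also alters the cells' morphology.

Adding a protease is no assurance either. Trypsin, subtilisin and proteinase K inactivate free PK1A2 by about a thousandfold at best, or not at all, although that doesn't tell us whether they detach it from cells.

I would use competition with soluble polysialic acid, treating both phages identically.

1. At four hours, rinse each well twice with culture medium.
2. Add medium containing 1 mg/mL polysialic acid for five minutes at 37 °C in 5% CO₂. Do this three times in all.
3. Follow with five PBS washes.
4. Detach the cells with brief trypsinization, pellet them for four minutes at 400 × g, and wash twice more in PBS.
5. Lyse half of each sample in a buffer that keeps phage infectious. Leave the other half intact and titer both.
6. Subtract the intact-cell titer from the lysate titer to obtain infectious internalized phage.

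This procedure clears all visible surface PK1A2 with no apparent change in morphology. Please don't shorten it or move it onto ice, as the warmth, medium and repetition may share the credit with the competitor.

Before the main run, bind fluorescent PK1A2 at 4 °C to inhibit uptake. Compare unstripped wells with wells stripped with and without polysialic acid, expecting background surface signal after the full treatment. Watch for new vesicles, since entry begins within 15 minutes at 37 °C and some may occur during stripping. After warm loading, vesicles should stay visible, and the intact-cell titer should be a small fraction of the lysate's.

Once those checks pass, normalize each corrected count to its input dose and base your claim on that comparison.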